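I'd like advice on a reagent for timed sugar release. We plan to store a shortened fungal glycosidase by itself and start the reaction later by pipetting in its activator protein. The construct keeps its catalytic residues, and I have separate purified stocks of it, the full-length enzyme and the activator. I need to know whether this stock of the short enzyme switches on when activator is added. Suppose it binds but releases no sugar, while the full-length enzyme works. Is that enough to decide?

Go ahead with the mixing assay and take its answer. Test the short and full-length enzymes at the same concentration, each with and without the same excess of activator, in the buffer you intend to use.

There is a related question for which this would be too little. The ExoS catalytic domain made in E. coli without its tail still binds 14-3-3β, and it is inactive when mixed with that partner but active when co-expressed with it. Because the tail-bearing domain responds to mixing, it would be easy to conclude wrongly that catalysis requires the tail. Anyone wanting to call a deleted region essential should therefore co-express the truncation first.

You, however, are asking whether an enzyme stored alone can be turned on by a later addition. Mixing is that very operation. Even an active co-expressed complex would not show that your stock can be switched on.

If you get the result you describe, write down that this preparation is not activated by added partner, and build the reagent around the full-length enzyme.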